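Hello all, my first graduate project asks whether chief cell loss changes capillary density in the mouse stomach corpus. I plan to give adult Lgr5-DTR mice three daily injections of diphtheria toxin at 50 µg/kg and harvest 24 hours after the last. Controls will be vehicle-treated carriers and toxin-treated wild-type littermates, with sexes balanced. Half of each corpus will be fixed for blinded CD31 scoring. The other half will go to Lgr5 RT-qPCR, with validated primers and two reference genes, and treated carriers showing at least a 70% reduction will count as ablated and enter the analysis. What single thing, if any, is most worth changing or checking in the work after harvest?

I need the work after harvest to establish both that chief cells were lost and whether capillary density changed. Toxin-treated wild types cover receptor-independent toxicity, vehicle-treated carriers cover genotype, and blinding protects the CD31 scores. The early harvest limits the finding to an acute response, but that is still interpretable.

That brings me to the definition of ablation. Validated primers and two reference genes should give a sound measurement of Lgr5 RNA, but what would a 70% fall mean? In the corpus, Lgr5 marks only a subset of chief cells, and the receptor is expressed from that same locus. The toxin should preferentially kill the cells contributing the most transcript, so I could see a large fall while most chief cells remain. Injury could also change Lgr5 expression in survivors, moving the result in either direction, though findings on a compensatory rise vary between labs. The threshold might therefore admit mice with little chief cell loss and exclude others with substantial loss. Neither control group resolves that, and the RNA comes from a different piece of tissue from the one scored for vessels.

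Would adding a chief cell transcript be enough? It would be closer, but injured chief cells can turn down their mature programme without dying, and bulk RNA would still miss patchy depletion. I need to see the cells, and the fixed half already allows that. Intrinsic factor marks chief cells in mice, and a nuclear counterstain would help distinguish depleted gland bases from cells that have merely lost the marker.

The main risk I see is calling mice ablated when their chief cells are largely present, which would make an unchanged capillary density misleading. I would replace the qPCR gate with blinded counts of intrinsic factor-positive cells and basal nuclei per gland, in sections adjacent to those scored for CD31, and analyse all treated carriers against that measured loss.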